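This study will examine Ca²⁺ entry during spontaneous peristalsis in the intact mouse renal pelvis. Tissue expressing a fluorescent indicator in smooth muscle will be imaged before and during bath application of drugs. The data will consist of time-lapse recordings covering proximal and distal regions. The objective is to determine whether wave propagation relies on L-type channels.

**Primary comparison.** No conclusion will rest on one compound, because at 1 µM nicardipine can spare waves that isradipine renders undetectable. Resistance could reflect weakly blocked Cav1.3, and abolition could involve T-type inhibition. We will compare concentration-response curves for both drugs and the T-type antagonist TTA-A2 against time-matched vehicle. Tenfold increments will span 1 nM to 10 µM, with five-minute acquisitions following ten-minute incubations.

**Outcomes.** Propagation will equal 100 × wave distance / the recording's longest distance, with incomplete waves retained. Frequency and amplitude will be analysed by region, and wall movement will be scored independently. The animal will be the unit of analysis.

**Decision rules.** L-type dependence will be considered supported if both dihydropyridines suppress waves below 1 µM. An effect of isradipine without one of nicardipine will be reported as isradipine sensitivity. Inhibition by TTA-A2 will support T-type participation without establishing how isradipine acts. Continued activity will not be classed as L-type independence.

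**Limitations.** Neither proposed mechanism has been directly verified, so subtype claims will await cell-specific deletion.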